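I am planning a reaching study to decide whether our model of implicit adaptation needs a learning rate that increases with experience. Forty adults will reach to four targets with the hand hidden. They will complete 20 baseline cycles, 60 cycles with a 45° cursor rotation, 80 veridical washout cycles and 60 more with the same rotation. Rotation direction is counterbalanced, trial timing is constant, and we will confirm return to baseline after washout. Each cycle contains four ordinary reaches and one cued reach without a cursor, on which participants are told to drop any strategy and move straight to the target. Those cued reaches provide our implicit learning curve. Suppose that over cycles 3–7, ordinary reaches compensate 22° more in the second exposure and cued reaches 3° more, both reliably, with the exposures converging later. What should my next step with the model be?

Most of that 22° gain looks like people remembering where to aim, since only 3° remains when you ask them to stop. The case for changing your implicit learning rate therefore rests on what those 3° contain.

Leftover adaptation is an unlikely source after 80 washout cycles and a confirmed return to baseline. Constant timing gives adaptation the same opportunity to decay in both exposures, and counterbalancing removes a fixed directional bias. Adaptation also tends to be greatest around the aiming direction, but aiming further away in the second exposure should reduce what you measure at the target, so that would hardly create your increase.

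The harder issue is whether people drop their strategy completely on one reach in five. During cycles 3–7, they are aiming roughly 20° further from the target the second time. If about a seventh of that extra aim carries into the cued reaches, you get 3° with no change in implicit learning. An occasional missed cue would do it, as would a slight pull towards the movements just made. Because the bias is systematic, forty participants could make it highly reliable. Your washout check would miss it, since by then there is no strategy to carry over. And as aiming becomes similar across exposures, the cued curves would converge, just as they would if a faster learner were approaching the same plateau.

A model fitted to those curves would assign the extra aiming to its learning rate, and you would build strategic recall into your account of implicit adaptation. The increase could be real, but these data cannot separate the two readings, and the leakage required is small enough that I wouldn't bet against it.

Keep the rate fixed for now, and run one follow-up. Give one group rotation training and washout, and another equally long veridical practice. Then test both with a cursor clamped at a fixed offset, which they are told to ignore throughout, so aiming has no purpose. Add the experience-dependent rate only if the trained group adapts faster there.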